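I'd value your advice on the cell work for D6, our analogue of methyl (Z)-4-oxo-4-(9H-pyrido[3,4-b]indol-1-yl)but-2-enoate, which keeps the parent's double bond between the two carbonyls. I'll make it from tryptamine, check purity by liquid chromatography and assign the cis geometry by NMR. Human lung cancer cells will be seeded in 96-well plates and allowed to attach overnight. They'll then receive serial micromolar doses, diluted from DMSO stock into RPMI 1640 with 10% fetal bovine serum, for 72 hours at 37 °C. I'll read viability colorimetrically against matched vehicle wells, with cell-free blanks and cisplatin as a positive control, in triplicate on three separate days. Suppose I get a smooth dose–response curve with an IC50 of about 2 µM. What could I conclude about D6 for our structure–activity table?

I keep coming back to that double bond. It sits between an aryl ketone and an ester, which makes it a strong Michael acceptor, and cis is the less stable geometry. A thiol or amine can add, allow rotation about the resulting single bond, and leave again, giving the trans isomer. Light absorbed by the β-carboline offers another route. The NMR tells me what went into the stock, but not what the cells met.

Would enough change to matter? RPMI contains millimolar amino acids and a little glutathione, and 10% serum supplies roughly tens of micromolar albumin, some with a free thiol. Against 2 µM compound, that is plenty, and inside cells glutathione is millimolar. Over 72 hours at 37 °C, I'd expect substantial conversion, plausibly early in the exposure, although I can't give a rate without measuring it.

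The same chemistry can also end in persistent thiol adducts, so I may be losing free compound as well as changing its geometry. The toxicity could come from cis, trans or general electrophilic damage. A reproducible conversion would still give a smooth curve, and neither vehicle wells nor cisplatin would reveal it.

I'd therefore incubate D6 in complete medium, with and without cells, and sample at zero, 1, 4, 24 and 72 hours by LC–MS. The isomers have the same mass, so I'd need chromatographic separation and an authentic trans standard. I'd also test that isomer on cells, alongside the saturated analogue. Matching cis and trans IC50 values could simply mean that both become the same mixture.

For the table, I'd enter an apparent 72-hour IC50 of about 2 µM for D6 dosed as the Z isomer, with the active species unestablished. The treatment does reduce the viability signal, but E isomer and adducts probably make up much of the exposure. I wouldn't credit that potency to the cis geometry without the stability data.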